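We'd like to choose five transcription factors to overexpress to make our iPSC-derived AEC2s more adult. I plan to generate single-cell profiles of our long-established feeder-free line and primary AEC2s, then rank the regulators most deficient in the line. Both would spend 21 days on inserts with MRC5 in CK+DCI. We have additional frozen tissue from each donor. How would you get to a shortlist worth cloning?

Build the ranking from feeder-free iAEC2s plated about seven days before capture, alongside primary organoids started with MRC5 about 21 days before capture. Keep both in CK+DCI and tune the dates so that confluence is similar.

MRC5 exposure suppresses SFTPC and NKX2-1 in iAEC2s inside a week and diverts some toward a KRT17-positive transitional state. Prolonged culture raises KRT17 further. Under your plan, a factor such as NKX2-1 could rank highly simply because coculture had lowered it.

On capture day, also prepare uncultured AEC2s from your frozen tissue, since organoids lose part of the adult program. Sort for viability, adding EPCAM for cocultures, and avoid SFTPC reporter selection. Inspect the data for SFTPC-low, KRT17-high clusters. Then compare within cell cycle phases and favor regulators that are consistently lower in feeder-free iAEC2s than in each donor's uncultured cells, using the organoids to flag culture effects.

Treat the five as candidates, because feeders and duration remain confounded with origin. The feeder response is documented in just one line, and a week-long pilot measuring SFTPC and KRT17 will check yours.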